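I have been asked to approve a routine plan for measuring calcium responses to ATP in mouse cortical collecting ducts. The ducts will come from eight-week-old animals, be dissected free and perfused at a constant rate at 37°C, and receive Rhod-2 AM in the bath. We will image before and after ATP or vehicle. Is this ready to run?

An externally applied dye makes me think about the journey to the cells, because a target that is never reached looks unresponsive. Antibiotics can fail against bacteria in implanted tubing for probably that reason, with host tissue plugging the way in.

In a living kidney, Rhod-2 AM injected under the capsule labels proximal tubules but hardly any collecting duct cells, even with export inhibited. Access is probably the trouble, and micropuncture is the remedy.

That explanation needs tissue between the dye and the duct, however, and ours will have been dissected out. Isolated perfused ducts are known to load efficiently. I will approve ordinary bath loading, followed by washing and time for de-esterification. We will keep perfusion steady as planned, and compare the change from baseline after ATP with that after vehicle.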